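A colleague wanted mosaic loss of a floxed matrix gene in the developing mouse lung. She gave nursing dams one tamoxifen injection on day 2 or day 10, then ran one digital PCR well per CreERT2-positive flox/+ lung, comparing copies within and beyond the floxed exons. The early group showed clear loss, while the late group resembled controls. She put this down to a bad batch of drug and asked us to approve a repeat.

Most people would make fresh tamoxifen and rerun the same assay, expecting the early efficiency reduced in proportion to body weight. That could fail again with perfectly good drug. In kidney, measured deletion can sink to around 1% after the first week, tenfold or more below such expectations. Whether lung behaves likewise is uncertain, so she should pilot her own gene at each age across several litters.

Her calculation, 200 × (1 − R/R0), uses the inside/outside ratio R and its wild-type value R0. It turns a ratio scatter of 0.02 into four percentage points, concealing a 1% deletion. Retained circles of excised DNA could conceal more by registering as undeleted.

Before using more animals, she should test both groups' existing DNA for the recombined junction, calibrating with known deleted fractions and including uninduced controls. For day 10, she should assume 1% or less and accumulate at least 100 positives across 100 ng wells. Meanwhile, her late result is only an upper bound, valid if no circles persist.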